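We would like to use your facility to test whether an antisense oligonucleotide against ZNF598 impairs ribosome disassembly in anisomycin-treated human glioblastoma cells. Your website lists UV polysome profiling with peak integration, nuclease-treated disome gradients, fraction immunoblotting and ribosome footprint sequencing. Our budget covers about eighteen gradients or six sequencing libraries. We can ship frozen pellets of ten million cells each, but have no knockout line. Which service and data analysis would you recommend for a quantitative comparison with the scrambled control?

We recommend UV polysome profiling with peak integration. Standard footprinting largely misses collided ribosomes. You need a knockout only to calculate percentage inhibition.

- Use two gradients to confirm your cells respond, and sixteen for scrambled versus antisense, with and without anisomycin, in four independent replicates.
- Confirm knockdown and reduced eS10 ubiquitination by western first, choosing a collision-inducing dose (try 0.1 to 1 µg/mL for 15 minutes).
- Wash cells ice-cold, snap-freeze and ship on dry ice, including spare pellets.
- Analyze polysomes, 60S and 80S as fractions of total ribosomal signal, testing the oligonucleotide-by-drug interaction with replicate as a block. Report halfmer shoulders separately, since they can form without ZNF598.

A smaller shift from polysomes into 60S and 80S would support impaired disassembly, provided untreated profiles match. This readout may not suit every line, so nuclease-treated disome gradients are the fallback. Measuring clearance itself needs a washout time course. Add fraction immunoblotting for eS10 ubiquitination if funds allow.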